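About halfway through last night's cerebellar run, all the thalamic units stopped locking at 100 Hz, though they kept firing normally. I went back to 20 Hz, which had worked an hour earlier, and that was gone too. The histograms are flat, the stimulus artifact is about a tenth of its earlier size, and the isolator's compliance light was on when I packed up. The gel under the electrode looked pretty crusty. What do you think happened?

The gel almost certainly dried out, raising the contact impedance until the isolator hit its voltage limit and could no longer deliver the current. That explains the light, the small artifact and the loss at both frequencies while firing stayed normal.

Clean the site and both electrodes, apply fresh gel, and confirm that the light stays off and the current is correct across a series resistor. If not, test the isolator into a dummy load, then check its battery and leads.

Next time, use conductive paste or cover the gel, and check it every half hour. Plot artifact amplitude across last night's run to find when delivery began falling, and exclude the later blocks rather than counting them as nonresponses.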